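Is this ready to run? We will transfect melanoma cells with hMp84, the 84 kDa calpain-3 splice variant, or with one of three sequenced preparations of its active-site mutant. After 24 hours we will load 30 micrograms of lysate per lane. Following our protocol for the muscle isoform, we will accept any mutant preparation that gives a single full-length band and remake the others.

Look at the acceptance rule, which assumes that all the damage to an enzyme is self-inflicted. Removing catalysis does nothing to shield a protein from other enzymes. A test that works where self-cleavage dominates may fail with a different isoform in a different cell.

Your rule comes from the muscle protein, but you will apply it to a splice variant in melanoma cells. It is likely to reject all three preparations, and correct replacements would fail in the same way.

Change it before starting. In these cells, expect mutant and wild-type hMp84 to share a substantial 84 kDa band and several fragments, with a major one around 60 kDa. Cellular proteases probably make those cuts. The two proteins nevertheless behave differently, since the wild type detaches cells and lowers their numbers, while the mutant has little effect.

Accept the preparations on sequence and expression. Add an empty-vector well, count attached and floating cells separately at matched times, and confirm inactivity through substrate cleavage if you can. A preparation that gives fragments equal to the wild type's, or a little lighter, does not need remaking on that account.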